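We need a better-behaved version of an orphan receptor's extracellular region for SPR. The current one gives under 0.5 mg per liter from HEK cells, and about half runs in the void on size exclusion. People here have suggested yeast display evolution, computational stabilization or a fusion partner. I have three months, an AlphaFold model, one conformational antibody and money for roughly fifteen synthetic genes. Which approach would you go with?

I'd use computational stabilization combined with better construct boundaries, screened directly in HEK cells. Yeast evolution could consume all three months, and selecting on one antibody risks preserving its epitope while distorting the rest.

1. In weeks one and two, inspect the model for disordered ends, unpaired cysteines and exposed hydrophobic patches. Order four boundary variants, eight PROSS or similar designs on your best-guess boundaries, and keep three genes in reserve. Aim for roughly 3 to 8% substitutions in confidently modeled regions, preserving disulfides, glycosylation sites and likely binding surfaces.
2. Meanwhile, subclone the current construct with a cleavable albumin or monomeric Fc partner. Fusions often raise yield but can carry misfolded protein along, and ordinary Fc adds avidity in SPR.
3. By week six, compare small transfections with the original, using the conformational antibody in an ELISA on supernatants. Try expression at 32°C too. Purify the best four and rank by monomer yield on size exclusion.
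4. Use the reserved genes to combine the winners, then scale up and check that the monomer stays monomeric after several days.

If nothing improves, try individual domains, keeping yeast display for a longer project. For that, first compare versions with and without any hydrophobic membrane-proximal residues outside the fold, since these can lower display and antibody binding, though trimming won't fix an unstable fold. SPR needs only micrograms of immobilized protein, so add an Avi tag and try your existing monomer peak now. With no known ligand to validate the designs, confirm any new interaction against wild type.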